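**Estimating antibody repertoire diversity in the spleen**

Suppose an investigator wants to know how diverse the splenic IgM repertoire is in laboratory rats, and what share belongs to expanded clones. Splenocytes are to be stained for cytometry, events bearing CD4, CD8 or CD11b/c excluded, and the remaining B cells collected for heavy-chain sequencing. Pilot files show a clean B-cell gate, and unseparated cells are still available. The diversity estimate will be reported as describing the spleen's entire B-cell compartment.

Exclude T cells by CD3 or TCRαβ, and remove CD4 from the exclusion channel before collecting anything for sequencing. The rat differs from the mouse in that CD4 is present on the majority of its marginal zone (MZ) B cells, with almost half reaching approximately T-cell intensity. A CD4-negative gate admits follicular cells but may reject half or more of this large subset. The library would then overrepresent follicular clones, and its MZ sequences would come disproportionately from CD4-low cells. Deeper sequencing cannot restore cells that never entered the tube.

First, establish the starting composition. In unseparated splenocytes, count follicular cells and MZ cells, recognizing the latter as IgM-high and IgD-low or as CD45RA-positive and HIS57-bright. Strong CD1d staining is inadequate by itself because it also marks macrophages and dendritic cells.

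Second, examine every exclusion reagent against each of the two subsets, and abandon any that binds either. A T-cell receptor or CD3 antibody combined with anti-CD11b/c is the appropriate starting mixture. The same rule governs any bead enrichment before the sort.

Third, collect cells through a positive B-cell marker, so that residual non-B cells stay out of the sample.

Fourth, calculate recovery for each subset as absolute cells obtained divided by absolute cells supplied. Proceed to library preparation when the two recoveries are similar. A marked MZ shortfall means that the diversity estimate will describe a selected population, however pure the B cells are. Libraries already made with the original gate should be reported as coming from CD4-negative or CD4-low B cells.

The expected shortfall is inferred from staining in young adults of a few strains. It can be checked in the remaining unseparated cells by giving CD4 its own channel. Confirm the signal with a second clone and both MZ definitions, gating out cells positive for CD11b/c or OX-62.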